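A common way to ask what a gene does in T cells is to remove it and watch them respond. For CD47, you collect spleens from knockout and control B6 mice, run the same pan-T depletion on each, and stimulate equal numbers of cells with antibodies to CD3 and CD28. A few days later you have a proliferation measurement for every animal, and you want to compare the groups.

Immature NK cells can lack CD49b, CD11b and B220, the very markers many kits use to remove NK cells. CD47 knockouts carry more of these cells, so identical handling can give you fewer T cells per well. The stowaways then proliferate too, particularly those from knockouts. Put CD3, CD4, CD8 and NK1.1 in both your purity panel and your harvest panel, for both genotypes. Equalize T-cell input, and assess division among NK1.1-negative CD4+ and CD8+ cells. This rests on limited evidence, so check what your own kit leaves behind.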